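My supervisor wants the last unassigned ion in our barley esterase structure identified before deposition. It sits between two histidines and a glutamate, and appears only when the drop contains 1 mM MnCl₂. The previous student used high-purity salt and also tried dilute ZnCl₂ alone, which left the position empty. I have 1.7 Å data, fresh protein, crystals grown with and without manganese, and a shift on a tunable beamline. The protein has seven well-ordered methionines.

I should measure this site across the zinc edge as well as the manganese edge. Zinc usually binds such ligands more tightly, and the protein or labware could supply it however pure the salt is. The empty zinc-only control does not tell me what binds when MnCl₂ is present. Nor would a manganese jump settle things, since a site that is half zinc would still roughly triple its signal there.

I will start by exciting both kinds of crystal at about 12 keV and listing the metals in their emission spectra. Then I will scan each candidate's edge, including zinc regardless. One occupied crystal will provide all the datasets at low dose: 6.50 and 6.60 keV, 9.60 and 9.70 keV, and 7.07 and 7.17 keV if I see iron.

My anomalous difference maps must share phases and a resolution cutoff. To remove the effect of differing noise, I will use the methionines to compute A = f″(S) × site peak / mean sulfur peak. Sulfur's f″ is 0.8 for the manganese pair and 0.4 for the zinc pair. I can then fit the occupancies q to these equations:

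A(6.50) ≈ 0.5q(Mn) + 1.0q(Zn)
A(6.60) ≈ 3.9q(Mn) + 1.0q(Zn)
A(9.60) ≈ 2.1q(Mn) + 0.5q(Zn)
A(9.70) ≈ 2.1q(Mn) + 3.9q(Zn)

The answers will be rough because sulfur peaks are weak and B-factors differ.

As a check, I will grow crystals with 10 µM ZnCl₂ plus 1 mM MnCl₂ and see whether zinc's share increases. Millimolar zinc might precipitate the protein. I will keep comparisons within one crystal form, since packing can alter binding.

Jumps at both edges mean I deposit a mixed site. A single label requires adequate data with no competitor jump, and missing data make it provisional. None of this tells me where any zinc came from or what the enzyme binds in barley.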